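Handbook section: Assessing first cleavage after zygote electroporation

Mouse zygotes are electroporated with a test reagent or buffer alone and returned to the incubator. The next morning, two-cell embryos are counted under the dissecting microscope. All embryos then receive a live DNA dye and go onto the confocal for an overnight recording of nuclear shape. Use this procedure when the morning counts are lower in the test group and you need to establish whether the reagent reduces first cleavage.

1. Use the morning counts as they stand. A reagent can exaggerate an arrest by making embryos more sensitive to filming, but only when filming precedes or accompanies the outcome. These counts are complete before recording begins, so additional unfilmed groups would add nothing.

2. Divide two-cell embryos by zygotes cultured in each group, because starting numbers vary.

3. Subtract the test proportion from the buffer proportion within each collection, because embryo quality differs between days.

4. Report the average difference and its confidence interval as the reagent's effect, since the buffer group accounts for electroporation and handling.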